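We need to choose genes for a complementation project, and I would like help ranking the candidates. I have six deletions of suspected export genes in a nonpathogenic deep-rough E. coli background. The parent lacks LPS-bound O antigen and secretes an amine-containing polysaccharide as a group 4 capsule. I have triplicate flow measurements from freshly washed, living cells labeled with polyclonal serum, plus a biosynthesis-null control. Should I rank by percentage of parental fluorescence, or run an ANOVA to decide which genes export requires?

Before ranking anything, remeasure with cells that were formalin-fixed before being washed. In this background, live labeling can understate capsule by an unpredictable amount, probably through shedding. A working exporter could look defective, and an unstable parental value would distort every percentage. Neither ANOVA nor a correction factor can repair that.

**Validate on the parent.** Divide several independent cultures into live and fixed portions, and do likewise with the null strain. Include preimmune serum throughout. Experience is limited to one polysaccharide, so proceed only if fixation gives a larger, more repeatable specific signal and the controls remain blank. Reduce the fixation time if the signal drops.

**Secure the capsule.** Grow each strain from OD600 0.05 to 0.5. Collect it with one mild spin and transfer it directly into PBS with 0.5% formalin at 2 × 10^7 cells/mL. Exclude Tris, glycine and BSA, which quench the reaction. Rotate overnight at room temperature. Formaldehyde is thought to link the polymer's amines to adjacent chains and proteins while leaving enough epitopes for polyclonal serum. It does not help if used only after labeling.

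**Label the cells.** Wash off the formalin. Give the primary one hour at 4°C, at whichever dilution between 1:500 and 1:10,000 best resolves parent from null. Wash with 1% BSA in PBS and give the fluorescent secondary one hour on ice. Wash again, hold in 4% formalin in PBS on ice for 20 minutes, and acquire.

**Confirm the location.** Export mutants may hold polymer in the periplasm, so leaky cells could pass for exporters. Check that each fixed strain keeps out an antibody to a periplasmic protein.

**Rank the deletions.** For each culture, calculate S = stained mean − secondary-only mean. Divide each mutant's S by that of the same day's parent, and compare across independent cultures. Complement first the deletions that consistently fall nearest the null.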